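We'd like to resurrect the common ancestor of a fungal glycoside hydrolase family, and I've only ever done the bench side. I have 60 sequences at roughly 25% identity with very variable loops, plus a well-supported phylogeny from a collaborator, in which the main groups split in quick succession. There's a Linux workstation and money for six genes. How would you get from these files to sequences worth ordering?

I'd use maximum likelihood reconstruction on your collaborator's tree and put most of the effort into alignment. At 25% identity, loops are easily misaligned, and splitting equivalent residues into separate columns can produce an overlong ancestor that won't fold.

1. Remove fragments, signal peptides and accessory domains. Confirm the root with your collaborator, ideally including several outgroup sequences.
2. Align with both MAFFT E-INS-i (--genafpair --maxiterate 1000), my first choice for a node this deep, and PRANK guided by your collaborator's tree. If you use PAGAN or Clustal Omega instead, let it build its own guide, since even the correct tree can worsen the root in families like yours. Check catalytic residues and secondary structure against known or predicted structures, keeping the loops in.
3. Run IQ-TREE on each alignment with -m MFP -asr, fixing your collaborator's topology with -te. Repeat with plausible alternative orders of the rapid splits, since short branches can be wrong despite good support.
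4. Reconstruct gaps separately as presence or absence, for example with PastML. IQ-TREE assigns a residue to every column, so delete those absent from your node.
5. Compare lengths with modern domains and inspect AlphaFold models. Distrust loops supported by only one clade or aligner.

I'd order the best ancestor from each alignment, one with conservative loops, one carrying second-choice residues wherever their probability exceeds 0.2, and two younger nodes as fallbacks. If topology changes the sequence much, swap one younger node for that alternative.

For secreted enzymes, plan on Pichia with the alpha-factor leader, and express a modern relative alongside.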